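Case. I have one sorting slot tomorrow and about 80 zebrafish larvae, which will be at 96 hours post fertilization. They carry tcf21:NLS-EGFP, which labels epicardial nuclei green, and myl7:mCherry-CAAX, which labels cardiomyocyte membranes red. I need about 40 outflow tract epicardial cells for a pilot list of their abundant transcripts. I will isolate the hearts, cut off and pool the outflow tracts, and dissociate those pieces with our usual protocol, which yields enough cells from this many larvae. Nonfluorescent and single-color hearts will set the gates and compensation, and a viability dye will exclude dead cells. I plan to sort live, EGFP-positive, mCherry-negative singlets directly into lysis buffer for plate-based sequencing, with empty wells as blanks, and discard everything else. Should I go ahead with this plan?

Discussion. Your plan rests mainly on green, nonred cells from these pieces being outflow tract epicardium, so it is worth asking how they could be anything else.

The reporter is not exclusive to epicardium across the whole larva. I know as background that tcf21 is also active in pharyngeal mesoderm, and it cannot distinguish ventricular from outflow tract epicardium. However, you isolate the hearts and then cut off the tracts, so the dissection supplies the location. A little ventricular tissue may cross the cut, but a few such cells are unlikely to distort a list of abundant transcripts.

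The strongest alternative is that some outflow tract wall cells retain stable EGFP from progenitors that expressed tcf21. That is possible, but inherited protein should fade with time and division, whereas epicardium is present at 96 hours and actively expresses the reporter. I would expect it to dominate your green population. Sequencing in individual wells also means that a stray smooth muscle cell need not be averaged into the rest. You may miss epicardial cells that lack tcf21, which would matter for a census of subtypes much more than for this pilot.

Could the red gate throw away the cells you want? Fragments of labelled cardiomyocyte membrane can stick to neighbours during dissociation. But the bulbus is mostly smooth muscle, with myocardium near its base, so most of its epicardium has little red membrane beside it. Double-positive events are more likely to bring myocardial RNA than to represent a population you need, and discarding them is sensible.

That leaves numbers and handling. Forty cells from eighty larvae is one cell per two hearts, and your protocol already yields enough. Your gating controls, viability dye and blanks address autofluorescence, spillover, dead cells and reagent contamination. Dissociation may induce some stress transcripts, but it should not erase the abundant ones you are after.

None of these possibilities seriously threatens so modest an aim, and I am fairly confident you will get a useful list. Go ahead tomorrow as planned.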